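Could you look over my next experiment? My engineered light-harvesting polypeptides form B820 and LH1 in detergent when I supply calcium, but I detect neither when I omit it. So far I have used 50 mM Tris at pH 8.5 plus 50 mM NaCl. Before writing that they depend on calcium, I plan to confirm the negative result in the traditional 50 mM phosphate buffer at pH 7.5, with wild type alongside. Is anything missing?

Lower the ionic strength to about 0.02 M before you repeat anything. Weigh out 435 mg Tris base and 221 mg Tris hydrochloride for each 100 mL, omit NaCl, and avoid back-titration, which introduces extra ions.

Summing molar concentration times charge squared over all ions, I = ½Σcz², puts your present buffer at 0.065 M. That can be enough to erase a barely stable construct's calcium-free signal. Phosphate takes you the wrong way, to about 0.12 M, and also precipitates calcium. Wild type copes with phosphate, so it would offer false reassurance.

In the new buffer, mix your matched α and β with pigment and dilute octyl glucoside stepwise from 0.9% to about 0.64%, following B820. Cool aliquots to 4 °C with and without 5 mM CaCl₂, plus one with 15 mM NaCl as an ionic strength control. Compare each complex band with free pigment.

If calcium merely increases assembly, give the fold increase and ionic strength. If the calcium-free aliquots stay blank, write "not detected under these conditions." These salt limits rest on little evidence, so check yours with an NaCl series.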